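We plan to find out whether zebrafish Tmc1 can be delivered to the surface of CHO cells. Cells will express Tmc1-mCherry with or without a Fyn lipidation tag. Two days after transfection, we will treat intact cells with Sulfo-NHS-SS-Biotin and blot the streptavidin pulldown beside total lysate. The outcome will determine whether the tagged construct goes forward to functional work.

A faint pulldown alone will not count as failed delivery. In PIEZO1-knockout HEK293T cells, Fyn-tagged mouse TMC1 labels weakly even though it reaches the surface and produces currents, while its human counterpart labels well. Whether a fish protein in CHO cells can mislead in this way is unknown, so we will check.

We will inspect the predicted structure for free extracellular lysines and, if a zebrafish Tmc1 variant known to reach the surface is available, confirm that it labels. Alongside the pulldown, we will image both constructs with EGFP-CAAX by confocal microscopy, verifying that the untagged control stays inside. For each cell, we will calculate the Manders coefficient as the fraction of marker signal overlapping mCherry.

If biotinylation clearly distinguishes the constructs, it will remain our assay. If neither readout does, we will suspect poor delivery. If imaging alone does, we will keep the tagged construct and blot isolated plasma membranes, advancing it if that fraction contains more Tmc1 than the control's does.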